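Dear student,

How can a careful test throw away the right answer? Malaria researchers seeking the protein that sticks infected red cells to uninfected ones may exclude any candidate also transcribed by non-sticking parasites. The true adhesin can be weakly transcribed there, and so gets rejected.

Biochemists may insist that two members of a protein complex each pull the other out of an extract. Real partners often manage it in only one direction, possibly because a tag is buried. Each test demands more than a true case has to deliver. Now consider your plan.

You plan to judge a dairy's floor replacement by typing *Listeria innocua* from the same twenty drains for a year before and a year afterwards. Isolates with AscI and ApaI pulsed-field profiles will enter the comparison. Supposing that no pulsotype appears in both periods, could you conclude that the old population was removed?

Your two profiles resemble those two pull-downs: anything unable to supply both disappears. Entire *L. innocua* clones, even dominant residents, can be untypeable with ApaI despite clear AscI patterns. A survivor could therefore be missing from both lists, and the floor would get undeserved credit.

Before concluding anything, compare all isolates by AscI. Retry ApaI failures once with fresh plugs and a known ApaI-cutting control. Where the control works and the plug cuts with AscI, write repeated failure into the pulsotype as "ApaI non-typeable". If such a type spans the renovation, sequence representatives from both periods, since shared failure doesn't prove identity.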